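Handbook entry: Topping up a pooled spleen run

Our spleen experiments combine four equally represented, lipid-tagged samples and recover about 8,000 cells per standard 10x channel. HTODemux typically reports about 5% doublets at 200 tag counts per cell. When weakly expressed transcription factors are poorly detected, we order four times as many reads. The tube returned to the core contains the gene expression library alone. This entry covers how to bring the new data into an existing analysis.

Only the expression library goes back on the sequencer, so tag depth stays where it was. HTODemux can mistake more singlets for doublets when tag counts rise from hundreds into thousands per cell, but expression reads do not enter that calculation. Follow the ordinary top-up procedure.

1. Check expression sequencing saturation before ordering, because a nearly exhausted library will yield few new molecules.

2. Process the old and new expression reads together, so that a molecule seen in both runs is counted once.

3. Join the existing sample assignments by cell barcode. They remain valid because their tag counts are unchanged. The doublet fraction also fits the loading: 8,000 cells imply about 6.4% doublets, of which three quarters, or 4.8%, join different samples.

4. If additional barcodes now qualify as cells, rerun HTODemux with the usual settings on the updated list, because those cells need assignments too.

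5. Repeat routine expression quality control, since genes and molecules per cell will have risen. Then continue to the transcription factor analysis with the same caller in place.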